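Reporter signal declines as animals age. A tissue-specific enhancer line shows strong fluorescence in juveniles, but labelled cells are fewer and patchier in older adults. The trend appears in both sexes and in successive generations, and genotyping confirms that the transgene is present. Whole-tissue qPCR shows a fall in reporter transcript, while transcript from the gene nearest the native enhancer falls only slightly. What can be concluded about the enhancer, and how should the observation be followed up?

The likeliest explanation is progressive silencing of the transgene, so you cannot yet conclude that the native enhancer loses activity with age. Patchy loss with a largely maintained neighbouring transcript fits silencing of a multicopy array or an unfavourable insertion site, which can reset each generation. Genotyping shows only that the DNA is there.

Alternatively, the expressing cells may be lost or diluted as the tissue grows, which whole-tissue qPCR cannot distinguish from silencing. A real decline in enhancer activity also remains possible, because the nearest gene may not be its target, or may be supported by other enhancers.

I would first stain juvenile and old sections together for the reporter and a cell-type marker, with in situ hybridisation for the native transcript. Fewer marker-positive cells indicate loss or dilution. Reporter-negative cells that retain the marker and native transcript favour silencing.

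Next, compare two or three independent insertions, or a single-copy safe-harbour line. A decline confined to this line implicates its insertion, while a shared decline points to the enhancer or construct. Include a ubiquitous reporter at the same site if you can. Increased transgene methylation would support silencing, although it can also follow inactivity.

To claim an age effect on the native enhancer, measure its accessibility or H3K27ac in cells sorted by an independent marker, using an assay that distinguishes it from the transgenic copy.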